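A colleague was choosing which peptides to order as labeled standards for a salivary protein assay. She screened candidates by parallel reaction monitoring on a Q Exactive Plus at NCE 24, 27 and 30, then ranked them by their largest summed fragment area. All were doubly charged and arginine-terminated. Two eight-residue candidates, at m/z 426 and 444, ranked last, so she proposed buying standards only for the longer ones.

Short peptides of this type usually yield their strongest fragments at a direct collision energy (CE) of 10-12, at or just above this instrument's minimum. By CE ≈ NCE × (m/z ÷ 500) × 0.9, even her gentlest setting was about 18-19. The screen may thus have penalized two good candidates by breaking up their fragments, while treating the longer ones more favorably.

The order should wait for a new ranking. She should acquire direct CE 10 first, then raise it by 2 per injection until each candidate's signal clearly declines. Plots of the ten or so strongest fragments and their total will show where each performs best. If a short candidate is highest at 10 and falls thereafter, the run has worked, and its maximum should be labeled as instrument-limited.

She should then rank on clean quantifier ions in saliva digest, each at its own best energy with usable qualifiers, and verify against NCE 27 in triplicate. The low-energy pattern has a narrow evidence base and exceptions, so those measurements should determine the purchase.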